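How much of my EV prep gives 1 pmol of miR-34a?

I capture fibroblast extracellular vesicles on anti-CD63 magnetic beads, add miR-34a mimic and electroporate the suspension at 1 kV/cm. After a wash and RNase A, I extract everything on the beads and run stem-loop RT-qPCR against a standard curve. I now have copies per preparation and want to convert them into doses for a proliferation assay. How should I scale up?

Most people would divide the desired dose by the measured content, but that counts mimic stuck to the beads, which partly survives washing and RNase A. Remeasure first. Incubate fresh EV-beads with 25 µg/mL poly(A) carrier RNA for 5 minutes before adding mimic, and leave it in. Compare 0, 1 and 3 kV/cm, since the higher field may load more. Check that blocking lowers the unpulsed signal, then estimate content from pulsed minus unpulsed copies at equal EV recovery. Treat the dose as provisional, because elution and functional delivery still need testing.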